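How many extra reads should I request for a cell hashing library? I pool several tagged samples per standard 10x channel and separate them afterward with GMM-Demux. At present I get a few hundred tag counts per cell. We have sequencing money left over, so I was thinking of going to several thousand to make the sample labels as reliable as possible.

Probably none, unless your tags are noisy. Around 100 counts is generally enough, and overshooting can make GMM-Demux and HTODemux call ever more singlets doublets. Use demux_tags or deMULTIplex2 on what you have.

Before spending, compare called doublets with 0.8% × (recovered cells/1,000) × (1 − Σp²), where p is each sample's pool fraction. The evidence is slim, so subsample your reads and see whether calls outgrow that figure with depth.

After changing tools, look for a doublet shortfall (possible with hashSolo, or hashedDrops with confident.min lowered) and surplus unassigned cells (possible with default hashedDrops).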